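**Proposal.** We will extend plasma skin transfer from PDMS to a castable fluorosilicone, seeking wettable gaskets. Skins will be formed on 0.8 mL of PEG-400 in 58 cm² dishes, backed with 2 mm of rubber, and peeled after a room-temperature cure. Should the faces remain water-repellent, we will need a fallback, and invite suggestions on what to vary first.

**Review.** Changing the backing leaves one difficulty intact: a slender film must withstand a pour with fluid underneath it. Its survival probably depends on its creases reaching the solid below.

Your PEG would be about 140 μm deep. With PDMS, anything over roughly 50 μm gives bare silicone. I suspect the same for fluorosilicone, which you might then wrongly declare chemically incompatible.

Vary depth first, including the 20–30 μm that PDMS requires. Flood activated, tared dishes with about 6 g of PEG and drain them under vacuum, inverted at about 35°. Begin with an hour, and adjust to leave 0.13–0.20 g, alongside some heavier dishes. Cast both rubbers at each depth. If depth is responsible, both should become wettable on the shallow layers. Turn to the chemistry if only PDMS does.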